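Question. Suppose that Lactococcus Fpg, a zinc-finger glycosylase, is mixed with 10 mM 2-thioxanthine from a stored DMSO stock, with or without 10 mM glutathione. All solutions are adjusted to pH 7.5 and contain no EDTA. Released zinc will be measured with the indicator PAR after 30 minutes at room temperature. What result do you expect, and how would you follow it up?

Model answer. Glutathione could acidify the mixture and loosen the zinc, but the pH adjustment removes that concern.

The design samples an irreversible process just once. Such a process approaches the same ceiling whether it runs quickly or slowly, so a late measurement understates any difference in speed.

Here the process is cysteine oxidation, which equimolar thiol is known to slow by twofold at most. Taking an illustrative rate of 0.07 per minute, 1 − exp(−kt) gives 88% release, while half that rate still gives 65%. I therefore expect most of the zinc to escape in both mixtures, inviting the mistaken verdict that oxidation is not involved.

Weak protection does not exclude oxidation. The oxidant is a disulfide formed in the DMSO stock, whereas the pure thione does not inhibit at 400 µM. I would look for that disulfide by LC-MS and test fresh, DMSO-free compound alongside. I would record absorbance at 500 nm throughout an hour and fit rates, adding a separate condition with fivefold excess TCEP. At 1 mM, TCEP prevents inhibition by 0.2 mM compound, but a fair comparison with glutathione requires the same compound concentration for both.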